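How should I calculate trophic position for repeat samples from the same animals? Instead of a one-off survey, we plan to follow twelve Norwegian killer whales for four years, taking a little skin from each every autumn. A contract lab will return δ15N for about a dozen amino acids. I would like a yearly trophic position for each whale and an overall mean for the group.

Most people would reach for 1 + (Glu − Phe − 3.4)/7.6, based on glutamic acid and phenylalanine. In skin from these whales it returns about 2, some two levels short, and resampling the same individuals only repeats that bias.

Work with proline instead: TP = 1 + (Pro − Phe − 3.1)/4.5. This gives believable trophic positions for your material. Experience elsewhere is uneven from lab to lab, including misranked species and reversed diet groups in killer whale teeth, so validate it first.

Find skin from two groups in your population with known, contrasting diets. Weight each prey's TP by its share of the diet, sum, and add one. Then compare both equations with those targets.

Propagate 3.1 ± 1.7‰ and 4.5 ± 2.2‰, expecting a standard deviation near 1.5 levels at TP 4. Don't extend the series with teeth or other populations.

A flat series could hide occasional seal meals. Threonine won't reliably expose them, so first try clustering the full amino acid profiles, checked against observed feeding.

If proline reproduces your reference groups' levels and order, use it for all four years. If only the order holds, treat it as an index, and if the order fails, leave it out.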